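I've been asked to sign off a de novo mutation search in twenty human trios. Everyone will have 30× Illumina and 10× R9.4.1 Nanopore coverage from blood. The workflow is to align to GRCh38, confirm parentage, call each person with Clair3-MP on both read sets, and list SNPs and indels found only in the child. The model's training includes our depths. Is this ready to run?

I keep returning to the calling step, where a small amount of unreliable evidence gets a vote alongside plenty of reliable evidence. When most decisions are already right, an erratic extra voter has more chances to spoil one than to rescue one.

The erratic voter here is shallow Nanopore, with its competing indel alleles in repeats. A false call in a child looks like a new mutation, and so does an inherited variant missed in a parent. Either would lengthen my list, and I might overestimate the mutation rate.

So it isn't ready. Joint calling at this mix can give around triple the error of Illumina alone, worst for indels, and training on the mix doesn't prevent that. I'd expect a benefit only with scant Illumina, or for SNPs and duplications with Nanopore near 30×.

I'll make Illumina-only Clair3 the default. Not every lab sees the penalty, so I'll also thin a truth sample the model has never seen to our depths, call it both ways, and score SNPs and indels separately. The joint step goes back in only if it lowers both errors.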